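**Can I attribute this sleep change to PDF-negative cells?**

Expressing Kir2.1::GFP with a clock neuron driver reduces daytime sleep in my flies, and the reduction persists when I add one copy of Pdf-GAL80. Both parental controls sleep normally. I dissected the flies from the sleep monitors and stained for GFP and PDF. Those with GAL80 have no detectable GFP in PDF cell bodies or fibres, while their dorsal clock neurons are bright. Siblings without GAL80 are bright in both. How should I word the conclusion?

Write that expressing Kir2.1 in the driver's PDF-negative cells is sufficient to reduce daytime sleep, and report the usual comparison with both parental controls.

That reading becomes unsafe when repression is merely inferred from the GAL80 promoter's reported pattern, because strongly driven cells can keep expressing even where the promoter is active. You, however, looked at the tagged effector itself in the flies you tested, identified the PDF neurons independently, and checked their fibres against siblings without GAL80. The subtraction worked in your genotype, so you need no further crosses.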